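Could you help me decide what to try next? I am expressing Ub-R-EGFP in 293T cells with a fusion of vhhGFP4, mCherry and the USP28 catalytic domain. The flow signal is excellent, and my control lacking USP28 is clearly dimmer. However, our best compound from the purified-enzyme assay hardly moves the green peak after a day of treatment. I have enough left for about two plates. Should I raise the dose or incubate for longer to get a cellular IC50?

Save your compound until you have changed the nanobody. A tightly bound fusion can protect the reporter without cleaving ubiquitin, so your cells could stay green with USP28 fully inhibited. Your enzyme-free control misses much of that protection, and neither dose nor time will remove it.

1. Make vhhGFP4 R35Q, which loosens binding while preserving useful recruitment. Numbering varies, so look for the arginine directly before framework 2's conserved tryptophan.

2. Pair both the original and mutant nanobodies with active USP28, catalytically dead USP28 and no enzyme. Compare EGFP at equal mCherry. A bright dead fusion with the original nanobody confirms the problem.

3. Look for strong active signal and low dead signal with R35Q. If the dead version remains bright, try E103Q instead. Avoid the double mutant, which binds too weakly.

4. Check that a validated USP28 inhibitor reduces fluorescence.

5. Titrate your compound on stable pools for 16–24 hours, normalize to untreated cells, and fit the IC50. Include similarly tethered USP7 to catch nonspecific effects.

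Your compound may still prove weak in cells, but you will then be able to trust that answer.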